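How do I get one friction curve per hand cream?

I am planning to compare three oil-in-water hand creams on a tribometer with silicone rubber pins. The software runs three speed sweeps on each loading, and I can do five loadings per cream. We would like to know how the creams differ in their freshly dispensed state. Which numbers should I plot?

Best answer: Most people would average all fifteen curves, but that mixes fresh cream with rubbed cream. Model cheese spreads on PDMS give a lower, narrower boundary peak after one sweep. That pattern is unproven for hand creams, so begin with separate means for sweeps one, two and three, and see whether they differ beyond the scatter between loadings. If the first runs high, clean the pins and reload. If it then stays low, condition the pins and retest. Pool only sweeps that agree; otherwise, plot the mean first sweep as fresh cream and show the rest separately.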